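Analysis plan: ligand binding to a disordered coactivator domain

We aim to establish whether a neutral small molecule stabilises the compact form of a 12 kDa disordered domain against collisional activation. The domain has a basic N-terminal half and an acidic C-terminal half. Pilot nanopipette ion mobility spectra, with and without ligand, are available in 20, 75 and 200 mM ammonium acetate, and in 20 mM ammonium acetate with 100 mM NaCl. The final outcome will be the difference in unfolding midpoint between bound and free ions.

Both midpoints require a well-populated compact precursor, so the solution will be settled first.

Conditions will be ranked by I = ½Σcᵢzᵢ², counting volatile ions. This gives 20, 75, 200 and 120 mM, respectively. The default will be 20 mM ammonium acetate alone. Although the NaCl condition looks more physiological, added ions weaken the attraction between the domain's halves, moving signal into extended, highly charged forms. Sodium adduction will not compensate.

To confirm the choice, we will sum the area-normalised cross section distributions of all charge states, weighted by their intensity shares, and compare means and compact fractions across replicates. Emitter size and gentle source settings will be fixed.

Bound and free precursors will share one low charge state with strong signal and verified compact mobility. Their ionic strengths will be matched, including any counterions from the ligand stock.

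Support for this salt response is limited, and its effect on unfolding curves is untested. We will therefore include a folded control of similar mass, which should not expand, and interpret midpoints as gas-phase properties.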